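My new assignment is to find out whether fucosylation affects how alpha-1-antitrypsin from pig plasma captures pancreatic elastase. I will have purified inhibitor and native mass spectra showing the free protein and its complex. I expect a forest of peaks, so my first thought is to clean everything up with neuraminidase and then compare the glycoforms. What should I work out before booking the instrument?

These spectra arise because each glycoform appears at its own mass, both free and bound to protease. Neuraminidase merges peaks by removing sialic acid, but then I am measuring an altered inhibitor. In human M1V antitrypsin, digestion erases the extra elastase complex associated with one fucose, although the fucose remains. That loss is established only for M1V with elastase, so in pig protein it is something to check.

I will keep one portion untreated and digest another, exchange both into 200 mM ammonium acetate, and give them equal substoichiometric elastase doses. Keeping any sequence variants apart, I will pair peaks differing by just one fucose, 146 Da. For each portion, I will calculate F as the complex-to-free intensity ratio of the monofucosylated form divided by that of its non-fucosylated partner. Independent repeats will give me the scatter.

If I cannot resolve the untreated peaks, I will report on digested protein only. If I can, and F differs beyond scatter, I will take my answer from the untreated portion.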